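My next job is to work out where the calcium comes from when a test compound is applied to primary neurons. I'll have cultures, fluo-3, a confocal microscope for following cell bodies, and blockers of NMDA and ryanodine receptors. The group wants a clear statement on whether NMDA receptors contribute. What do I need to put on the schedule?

Each trace will come from dye responding to free calcium inside one soma. It won't be a tally of everything that enters the neuron. In cerebellar granule cells, a somatic rise can ignore MK-801 and disappear with store blockers while substantial NMDA receptor influx goes on. I don't know whether my compound acts that way, so I'll book time on the scintillation counter as well.

First comes imaging at several concentrations, since involvement can be visible at one and hidden at another. I need four pretreatments of five minutes each: no blocker, 0.5 µM MK-801, 200 µM ryanodine with 2.5 µM bastadin 12, and both treatments together. I'll make sure MK-801 blocks the response to 100 µM glutamate. Then I'll compare fluorescence as a percentage of baseline at one minute and again at five, because block may only become clear late.

Any concentration where MK-801 does nothing goes on to ⁴⁵Ca uptake. I'll use the same pretreatments on wells of four million cells and add 1 µCi ⁴⁵CaCl₂ along with the compound. At ten minutes I'll wash with ice-cold calcium-free medium containing 2 mM EGTA, dissolve the cells in 0.5 M NaOH, and count.

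I must plate enough wells to run every pretreatment without compound too. In granule cells, MK-801 by itself takes away about half the basal uptake, and the store blockers add around 70%, an increase that MK-801 also prevents. I could easily credit those effects to my compound. Evoked uptake will therefore always be the treated count minus its own vehicle or blocker-only count.

Then I'll decide concentration by concentration. A smaller somatic rise under MK-801 means NMDA receptors are involved. If imaging is negative and I can't get uptake data, I'll give the somatic result and call influx unresolved. If only evoked uptake falls, I'll report influx that the microscope missed. If neither falls, I'll report no detectable NMDA receptor contribution.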